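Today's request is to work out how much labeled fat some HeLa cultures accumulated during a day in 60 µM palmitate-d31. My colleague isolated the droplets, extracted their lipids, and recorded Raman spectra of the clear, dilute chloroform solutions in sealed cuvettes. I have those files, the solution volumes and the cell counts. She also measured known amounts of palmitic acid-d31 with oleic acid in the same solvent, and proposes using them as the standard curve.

My one question is whether her standards represent the chains as they were measured. In intact palmitate-loaded droplets, chains can pack into an ordered state whose C–D shape palmitic/oleic mixtures miss. To score that order, I would want DPPC-d62/DOPC references. But these lipids were dissolved in chloroform, so the packing is gone, and samples and standards share the same environment. Her curve is the right tool.

I will subtract the baseline, integrate the C–D band over 2000–2300 cm⁻¹, and divide by the chloroform band near 667 cm⁻¹ to correct for drift in intensity. Next I will fit a straight line to that ratio against labeled acid concentration, including a solvent blank. Each extract's concentration is its ratio minus the intercept, divided by the slope. Multiplying by volume and dividing by cell count gives the amount recovered per cell.

Anything above the top standard will be diluted and remeasured, and I will spike one extract to check the response. I will report palmitate-d31 equivalents, since the cells may have modified some chains.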